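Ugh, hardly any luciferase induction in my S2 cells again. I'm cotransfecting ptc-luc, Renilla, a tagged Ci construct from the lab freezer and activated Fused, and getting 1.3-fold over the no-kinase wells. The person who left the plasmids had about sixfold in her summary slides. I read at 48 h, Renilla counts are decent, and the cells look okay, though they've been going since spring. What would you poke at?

I'd poke at the amount of Ci first. Fused activates Ci largely by overcoming inhibition by Su(fu), so if you express more Ci than the cells' Su(fu) can restrain, the reporter is already on and the kinase has little to add. Your existing firefly/Renilla ratios may tell you, if you included reporter without Ci. Ci alone far above that baseline suggests too much free Ci, while everything near baseline suggests a Ci or reporter problem.

Next, run one plate in triplicate with no Ci and your current dose, plus a third, a tenth and a thirtieth of it, each with and without Fused. Keep total DNA constant with empty vector. Repeat the series with cotransfected Su(fu), starting at about the same mass as the Ci plasmid, and look for a condition where the baseline drops and Fused restores the signal. Reading at 48 h is fine.

My second suspect is the plasmids. Send Ci and Fused for whole-plasmid sequencing, since freezer tubes can hold a different variant from the one you expect, and blot for the tags, because good Renilla counts don't show that either protein is made. Check the promoters too, as pMT needs copper, usually 0.5 mM for the last 24 h, and UAS needs a Gal4 plasmid. If Ci alone does nothing despite being expressed, try a verified prep of ptc-luc.

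The cells come third, but S2 cultures do drift over months, so thaw an early vial now and compare once it's growing well. If none of this helps, clone 8 cells are a good fallback because they have an intact Hedgehog response, including their own Ci.

Before setting up, try to get the original plate map or message the person who made the slides. Her sixfold may have depended on added Su(fu) or Cos2, or been calculated against reporter alone, and a summary slide could easily leave that out.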